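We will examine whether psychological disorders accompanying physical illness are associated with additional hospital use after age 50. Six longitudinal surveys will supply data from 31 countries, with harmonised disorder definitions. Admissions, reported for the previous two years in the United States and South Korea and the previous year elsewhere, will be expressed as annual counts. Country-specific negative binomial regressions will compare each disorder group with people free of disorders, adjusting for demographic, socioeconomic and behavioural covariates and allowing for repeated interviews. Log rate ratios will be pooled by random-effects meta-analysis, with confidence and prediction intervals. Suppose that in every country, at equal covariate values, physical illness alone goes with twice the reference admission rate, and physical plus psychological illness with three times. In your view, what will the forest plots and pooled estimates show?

The longer recall period in the United States and South Korea applies equally to disorder and reference groups, so it cancels from each country's rate ratio. With the same true ratios everywhere, country estimates will differ essentially through sampling error, and smaller samples will have wider intervals. Between-country variance should be near zero, leaving prediction intervals only modestly wider than the pooled confidence intervals.

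The forest plots will therefore cluster around pooled rate ratios of about 2 for physical illness alone and 3 for physical plus psychological illness (log ratios of 0.69 and 1.10). Accompanying psychological disorder is thus associated with about 50% more admissions than physical illness alone.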